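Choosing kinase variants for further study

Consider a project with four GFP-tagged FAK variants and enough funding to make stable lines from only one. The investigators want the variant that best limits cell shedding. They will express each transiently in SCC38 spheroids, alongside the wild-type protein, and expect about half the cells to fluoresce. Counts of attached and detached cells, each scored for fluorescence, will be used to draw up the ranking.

The ranking depends above all on its baseline. Wild-type GFP-FAK promotes shedding from SCC38 spheroids, but the cells that leave are mostly reporter-negative. Scored against those neighbors, it looks like a strong inhibitor. Any variant that shares this behavior could win the ranking while doing the opposite of what the project requires, so each must be checked against an outside reference.

Include separate GFP-only spheroids in every round, and match size and transfection efficiency across all constructs. For each culture, calculate D, the detached count divided by the total count, for the entire population and for positive and negative cells individually. Obtain D(variant) − D(GFP-only) for each group within a round, and average across independent rounds. Treat the wild type in the same way.

Rank by the whole-population difference, and use the subgroup differences to show where each effect lies. If the GFP-only spheroids shed nothing, the assay can identify variants that provoke less shedding than the wild type, but cannot demonstrate suppression below baseline. Advance the variant with the lowest overall difference, and describe it in those terms.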